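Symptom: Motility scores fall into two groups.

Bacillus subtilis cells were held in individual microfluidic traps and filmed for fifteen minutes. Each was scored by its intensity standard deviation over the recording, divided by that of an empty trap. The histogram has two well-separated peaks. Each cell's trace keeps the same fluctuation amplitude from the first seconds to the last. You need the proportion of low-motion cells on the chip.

Diagnosis: Whole-recording scores overstate the slow fraction when confined cells alternate between active and quiet spells, since capable swimmers can then land in the lower peak. Here every cell holds one amplitude for fifteen minutes, so a single score describes it fairly.

Action: Fit two Gaussians to the existing scores and report the lower component's weight as the low-motion fraction, along with the observation time. No further breakdown by time is needed. The result describes motion inside these traps, and claims about free swimming would require unconfined tracking.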